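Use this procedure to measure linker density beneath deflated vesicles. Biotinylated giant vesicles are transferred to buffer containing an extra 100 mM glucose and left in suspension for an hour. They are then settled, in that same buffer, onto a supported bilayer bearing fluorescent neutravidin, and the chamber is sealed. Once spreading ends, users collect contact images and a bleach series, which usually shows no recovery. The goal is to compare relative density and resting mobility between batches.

1. Confirm the order of preparation. A hyperosmotic shock to an existing contact can raise blisters that stretch bonds and push them aside, even when bleaching shows no movement. Here the vesicles finish losing water before any bonds form. No water is driven into the contact, so the standard analysis applies.

2. Subtract the camera offset and correct for uneven illumination, because both distort comparisons between fields.

3. Outline each contact as a single region, staying just inside its blurred edge. Expect even brightness, with no blister holes to exclude.

4. Report the background-subtracted mean intensity as relative linker density. Keep the labelled protein stock, laser power and detector settings the same, since each affects the signal per molecule.

5. Normalise the bleached spot to an unbleached contact, so that fading during imaging does not hide recovery. Report a flat curve as no detectable diffusion over the recording time. Bleaching measures thermal motion, which is the quantity wanted for these resting contacts.

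6. Summarise several vesicles per batch, because lipid composition varies somewhat between individual vesicles.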